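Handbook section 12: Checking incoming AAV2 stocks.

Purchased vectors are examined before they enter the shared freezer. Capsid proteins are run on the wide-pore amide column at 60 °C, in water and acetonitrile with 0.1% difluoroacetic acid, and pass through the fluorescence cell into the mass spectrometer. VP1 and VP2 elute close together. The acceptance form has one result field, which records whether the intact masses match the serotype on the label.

1. Confirm what the form requires. A hot column causes trouble when fluorescence areas are turned into VP1 and VP2 copy numbers, because overlap assigns VP1 signal to VP2. That work calls for about 25 °C. This check uses masses alone, so the division of peak area cannot affect it.

2. Leave the oven at 60 °C and use the usual program. This temperature works well for identification and keeps runs short.

3. Inject a blank before the stock. This shows whether protein from an earlier vector is carrying over.

4. Deconvolute the spectra across the whole capsid protein region. The spectrometer tells VP1 from VP2 by mass even when they leave the column together.

5. Compare the observed masses with those expected for AAV2, allowing for known modifications such as N-terminal processing and acetylation. Modified proteins would otherwise look like mismatches.

6. Accept the stock if the masses agree within the lab's tolerance, and hold it for investigation if they do not. Close elution is no reason to repeat the run, since no proportions are being reported.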